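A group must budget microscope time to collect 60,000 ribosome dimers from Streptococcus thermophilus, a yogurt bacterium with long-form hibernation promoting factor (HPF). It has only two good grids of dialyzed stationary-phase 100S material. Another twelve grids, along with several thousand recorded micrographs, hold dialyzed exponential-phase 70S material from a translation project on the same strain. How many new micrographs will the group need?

Begin with what a gradient selects. A ribosome bound to long HPF sediments at 70S as long as it has no partner. Because long HPF is a stable dimer, that ribosome carries a spare binding domain into a tube that also holds vacant ribosomes. Capture can then produce true 100S particles before freezing. It follows that valuing the translation images at zero could waste a large supply.

The yield cannot be predicted from growth phase. Too little HPF leaves few linkers, while too much should leave few vacant partners. This mechanism is inferred from one species, so the yield must be counted.

In n micrographs from each source, hand-count the D pairs sharing a consistent 30S–30S contact, giving a rate r = D/n. With N existing 70S images, the outstanding need is 60,000 − N × r(70S). Divide any shortfall by the rate of the grids to be imaged, and allow extra for classification losses.

Adding the sources assumes equivalent structures. Therefore, classify them jointly with origin labels, and pool only if they mix across classes.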